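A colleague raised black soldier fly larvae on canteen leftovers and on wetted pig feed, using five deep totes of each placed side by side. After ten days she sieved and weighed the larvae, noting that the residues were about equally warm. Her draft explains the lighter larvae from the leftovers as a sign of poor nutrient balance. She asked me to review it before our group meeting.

Harvest weights build up over days in feed that produces its own heat, early in some diets and late in others. Totes that finish equally warm could have been over 20 °C apart along the way, so her check cannot exclude overheating. The draft should acknowledge the missing temperature history and keep both heat and nutrition as candidates. I recommend repeating the run with daily core readings and sample weights for every tote, starting at setup. She should then check whether temperatures separated, and whether growth faltered then or afterwards, before blaming nutrient balance.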